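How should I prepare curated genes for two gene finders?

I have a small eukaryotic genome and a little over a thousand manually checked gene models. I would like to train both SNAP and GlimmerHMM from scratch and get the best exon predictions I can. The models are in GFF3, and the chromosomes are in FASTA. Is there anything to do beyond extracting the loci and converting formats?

Most people extract each locus with a kilobase on both sides and reuse that everywhere. That can take as much as ten points or so off SNAP's exon accuracy, enough to undo a lot of curation, even though GlimmerHMM is unharmed or slightly helped. The surrounding DNA is training data too, so choose its length per program.

1. Hold back one chromosome's genes for testing, plus a separate tuning set.
2. Extract identical training genes with flanks of 250, 500 and 1,000 bases, adjusting coordinates and checking counts.
3. Train both finders on each version and predict the tuning chromosomes.
4. Within curated start-to-stop spans, count exons with both boundaries right. Divide by reference exons for sensitivity and by predicted exons for specificity.
5. Keep each finder's best length, confirm the order with resampled training genes, and evaluate the test set once.

Repeat this if your training set grows. If you cannot compare, 250 is a reasonable start for SNAP in a compact genome, though support for that value is limited.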